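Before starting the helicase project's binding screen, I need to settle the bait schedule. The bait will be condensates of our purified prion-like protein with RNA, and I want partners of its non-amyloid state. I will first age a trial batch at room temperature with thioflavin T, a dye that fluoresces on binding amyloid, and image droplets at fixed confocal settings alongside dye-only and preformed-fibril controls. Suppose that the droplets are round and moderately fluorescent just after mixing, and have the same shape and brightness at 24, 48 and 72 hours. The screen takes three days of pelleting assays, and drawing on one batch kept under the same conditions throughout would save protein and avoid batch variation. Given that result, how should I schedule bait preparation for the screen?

My first inclination is to read three unchanged days as permission to use one batch. That depends on the droplet fluorescence actually reporting amyloid content, which I haven't established. My controls show that free dye is dim and that preformed fibrils are bright, but neither tells me what a non-amyloid droplet should look like.

Why are the droplets already fluorescent just after mixing? Thioflavin T lights up when its internal rotation is restricted, so concentration in a viscous phase or binding to RNA could give that signal without amyloid. That background might hide a growing fibril fraction, especially if RNA holds the dye or a hardening network limits its access. Alternatively, amyloid-like structure could form within minutes and plateau before my first image. Either would give a steady, moderate signal.

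Does roundness help? A droplet that solidifies can keep its spherical shape, and I haven't tested fusion or dissolution. Fixed settings make instrumental compensation unlikely, and moderate brightness argues against detector saturation, so I can drop those explanations.

In fairness, extensive conversion would usually brighten the droplets, so the flat signal counts somewhat against it. But prion-like condensates commonly mature over hours to days, and even a minority of fibrils could recruit their own partners. Pelleting would collect those along with the droplets, and bait age would be confounded with whichever candidates I tested that day. I don't know that conversion occurs, but the risk seems too substantial to trade for saved protein. Identical aliquots can give me most of the consistency I wanted anyway.

Fresh preparation deals with slow ageing, though it leaves open the possibility of amyloid from the outset. Before screening, I will therefore examine bait aged for one assay's duration by electron microscopy, beside my preformed fibrils, and start only if it lacks evident fibrils. For the screen itself, I will freeze single-use aliquots of one protein preparation and assemble fresh condensates for each pelleting run, always using them at the same short interval after mixing.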